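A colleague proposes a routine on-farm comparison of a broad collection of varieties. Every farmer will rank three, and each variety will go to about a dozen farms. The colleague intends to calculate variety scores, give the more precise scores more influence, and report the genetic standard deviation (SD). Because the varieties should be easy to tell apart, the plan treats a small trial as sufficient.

Ranks show who won but not by how much, so gaps are learned from how often varieties swap places. Swaps become scarce when genetic SD reaches around twice residual SD, and with so few replicates this analysis then tends to report too little spread. The likely culprit is the near-zero weight given to extreme varieties, whose variances balloon. Even below that ratio, the plan needs about 30 farms per variety. For a collection expected to exceed it, my colleague should replicate far more heavily, perhaps beyond 100, or measure the trait directly.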